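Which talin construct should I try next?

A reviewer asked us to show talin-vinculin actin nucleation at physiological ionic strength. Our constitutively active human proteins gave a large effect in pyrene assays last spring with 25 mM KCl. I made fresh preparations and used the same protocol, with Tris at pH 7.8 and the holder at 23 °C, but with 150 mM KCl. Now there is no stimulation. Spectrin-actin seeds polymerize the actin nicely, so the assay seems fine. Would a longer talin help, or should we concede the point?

Keep your constructs for now, and repeat at 37 °C, pH 7.0 and 100 mM KCl, all together. Near room temperature at pH 7.8, expect this activity to fade out by roughly 75 mM KCl as salt screens binding. Warmth and lower pH favor assembly, and nucleation can then be strong at 100 mM. How much each contributes is unknown, so change both.

Include 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. For the reviewer, ionic strength is ½Σcz², where c is each ion's concentration and z its charge, giving about 110 mM. Set the pH at 37 °C. You can use 5 mM Tris, but it falls around 0.03 units for each degree warmer, and MOPS is a better fit. Warm the mix beforehand and take its temperature inside the cuvette.

Begin with 1.5–2.5 µM actin on its own, going lower if you cannot see a lag. Then compare it with talin only, vinculin only and both, varying one partner in the low micromolar range. Divide every maximum slope by that of actin alone in that buffer.

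Also put the fresh preparations through 25 mM KCl, pH 7.8 and 20 °C. Your seeds vouch for the actin, but nothing yet vouches for these batches. If they fail there too, suspect purification or activation. Talin must be freed from autoinhibition, beyond merely exposing vinculin-binding sites, and vinculin needs both head-tail contacts broken.

Once the warm assay works, approach 150 mM in steps and report where the effect ends. Activity beyond 100 mM is not established.

Back up nucleation with TIRF filament counts. Test capping separately using elongation from about 100 pM seeds, because it can survive salt that stops nucleation. Lastly, add profilin, expect a much smaller effect, and let that result limit what you claim about cells.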